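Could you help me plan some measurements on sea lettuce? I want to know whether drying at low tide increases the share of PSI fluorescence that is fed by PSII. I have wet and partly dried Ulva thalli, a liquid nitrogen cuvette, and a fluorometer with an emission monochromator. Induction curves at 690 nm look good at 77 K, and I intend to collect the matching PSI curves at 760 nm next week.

Scan before committing to 760 nm. In leaves, PSII's emission tail outlasts PSI's band and imitates spillover, so purity peaks near 750 nm and then worsens. Ulva may differ.

For each treatment, record the Fm spectrum and R = Fv/Fm at 690 nm and across 730–780 nm, extending the range if necessary. Detect PSI at R's minimum. Fit the far-red values to R = γR690 + (1 − γ)RI, where the PSII share is γ = (a + bλ)/Fm(λ), adjusting a, b and RI. If the fit reproduces your trough, compare treatments using S = (R/R690 − γ)/(1 − γ).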